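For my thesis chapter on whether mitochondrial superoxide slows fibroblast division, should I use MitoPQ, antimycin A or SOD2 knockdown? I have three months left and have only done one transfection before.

Use MitoPQ. It generates matrix superoxide without transfection, whereas antimycin also slows division by blocking respiration, and SOD2 knockdown could consume weeks in optimisation.

1. Spend two weeks testing 0.1 to 10 µM, choosing a dose that raises MitoSOX signal (use about 1 µM dye) while preserving viability and TMRM staining.
2. Measure cell counts over 72 hours and EdU incorporation in three independent experiments, using passage-matched cells.
3. Include vehicle and the redox-inactive MitoPQ control compound, since the targeting group can itself affect mitochondria. Try MitoTEMPO for rescue.

Order everything now and reserve the last month for writing. Add SOD2 siRNA only if time remains or MitoPQ has no nontoxic window. Superoxide rapidly becomes hydrogen peroxide, so allow for either being responsible in your conclusions.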